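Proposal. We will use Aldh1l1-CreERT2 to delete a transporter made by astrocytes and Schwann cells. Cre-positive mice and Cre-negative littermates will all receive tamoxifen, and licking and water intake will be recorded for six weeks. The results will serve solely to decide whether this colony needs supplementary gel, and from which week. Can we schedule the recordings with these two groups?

Review. Tamoxifen can itself disturb intake, but both groups get it, so the comparison is fair. What caught my eye was an astrocyte driver paired with a behaviour that relies on the tongue. Markers often extend beyond the cells for which they are known, and the named population then gets credit for what others do. Indeed, Aldh1l1 occurs in tongue Schwann cells, and this driver can lower a floxed protein in tongue nerves.

That misleads, however, only when a result is assigned to a cell type or the nerves are assumed to be intact. Your decision involves neither. A mouse that drinks too little needs gel whichever glia are responsible.

The transporter may well fall in those nerves, and any consequence for drinking will rightly be included in your measurement. Schedule the two groups as proposed, record intake for each mouse, and time the gel from those records.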